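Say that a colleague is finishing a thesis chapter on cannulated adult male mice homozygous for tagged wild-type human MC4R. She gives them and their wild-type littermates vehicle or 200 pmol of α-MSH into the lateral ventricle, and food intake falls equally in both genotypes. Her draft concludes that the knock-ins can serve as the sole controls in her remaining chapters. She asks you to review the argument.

The only dose is 200 pmol. Such males respond normally to that amount, yet fail to respond to about 40 pmol, which still works in littermates. Her result therefore cannot establish normal sensitivity.

She should give both genotypes vehicle, 40 pmol and 200 pmol of α-MSH, normalize intake to each mouse's matching hours the day before, and test the genotype-by-dose interaction. A shortfall confined to 40 pmol means reduced sensitivity. Until then, she should describe sensitivity as unverified and keep wild-type littermates in every chapter.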